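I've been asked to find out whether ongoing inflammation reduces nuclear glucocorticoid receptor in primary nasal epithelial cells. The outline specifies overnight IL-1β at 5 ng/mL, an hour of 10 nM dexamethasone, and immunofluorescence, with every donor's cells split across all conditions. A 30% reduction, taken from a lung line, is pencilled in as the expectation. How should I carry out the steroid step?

Baseline differences between donors needn't worry me, as each supplies its own controls.

What the outline leaves open is whether the first treatment continues during the second. If I end it, I'm measuring what the cells retain, and that can be much less than what they show under exposure, however long the exposure was.

My habit would be to aspirate and add steroid in plain medium. If nasal cells resemble the lung line, I'd then understate the inhibition and perhaps declare them unaffected. That is only a suspicion, because the mechanism is unknown and these cells might hold the effect longer.

In the lung line, the 30% drop requires IL-1β both overnight and during the steroid hour, with neither period clearly effective alone. So my main arm will get fresh 5 ng/mL IL-1β with its dexamethasone. I'll run four steroid-treated arms, with cytokine before, during, both or neither, plus vehicle and cytokine-only controls, all with identical medium changes. If the pattern carries over, only the "both" arm should fall clearly below steroid alone, and I'll take my expected effect size from that arm.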